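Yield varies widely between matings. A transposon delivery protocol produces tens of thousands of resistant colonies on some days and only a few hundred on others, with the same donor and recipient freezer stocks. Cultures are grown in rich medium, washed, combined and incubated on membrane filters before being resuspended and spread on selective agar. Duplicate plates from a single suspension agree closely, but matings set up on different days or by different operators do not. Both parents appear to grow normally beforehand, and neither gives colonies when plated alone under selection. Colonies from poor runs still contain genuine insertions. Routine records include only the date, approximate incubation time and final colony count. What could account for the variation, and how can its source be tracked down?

My best bet is the state of the cultures at mixing, especially the donor. Cultures that look normal can differ greatly in growth phase and density, which changes both transfer and the donor to recipient ratio. More donor is not always better: standard RP4-mobilised suicide vectors lack entry exclusion, so excess donors can kill recipients by repeated mating (lethal zygosis). Close duplicates and genuine insertions place the problem before the final spreading.

Next come handling differences: antibiotic carried over from the donor culture, harsh pelleting, filters that are too wet or dry, variable mating time and incomplete resuspension. Batches of selective plates could also differ between days.

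Start both parents from fresh streaks, harvest the donor at OD600 0.4 to 0.6 and the recipient at a fixed OD, and wash twice gently. Mix a set ratio, fix the time, temperature and plate drying, and vortex filters in a set volume. Record all of these, along with operator and media batch.

To locate the source, have two operators each grow cultures, swap aliquots and mate both sets in duplicate on one batch of plates, repeating on three days. Variation will follow the culture, the operator or the day. Count viable donors and recipients before and after mating. Low recipient recovery points to killing or poor resuspension, while normal recovery with few resistant colonies points to transfer or selection. Plating a known insertion mutant separates those two.

If recovery is low, compare 1:1 and 10:1 donor to recipient mixes with a donor-free filter. If survival falls with donor excess, use fewer donors or shorter matings. With RP4, expressing the exclusion gene trbK from the transposon may also help, but test it in your host.

Meanwhile, pool several matings and freeze aliquots in glycerol, titring one before plating at scale.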